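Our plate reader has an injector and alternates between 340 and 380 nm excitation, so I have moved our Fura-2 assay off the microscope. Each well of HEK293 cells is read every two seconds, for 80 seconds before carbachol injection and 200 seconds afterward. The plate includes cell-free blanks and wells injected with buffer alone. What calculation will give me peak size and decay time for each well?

Fit each well's pre-injection ratio with D(t) = a·exp(−bt), allowing either sign of b, and extrapolate through the whole read. Use ratios formed after subtracting the blank at each wavelength. In a reader, as on a microscope, the two signals can decline unequally, so subtracting a fixed baseline can leave a slope that distorts peaks and especially decay times. Leave the last readings out of the fit, since lingering calcium would be removed as drift.

Correct the ratio R using Rc(t) = R(t)·D(0)/D(t). Next subtract the corrected pre-injection mean, omitting points more than two standard deviations away. Take the peak A at time tp, obtain the decay time τ from A·exp[−(t − tp)/τ], and examine the residuals. Add a constant if a plateau remains.

Process the buffer wells identically. If they show no injection response, they should finish flat. Try the upper and lower plausible values of b to gauge the uncertainty in your results, and distrust wells with unsettled baselines. Should the projected drift prove trivial beside your weakest response, no correction is needed.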